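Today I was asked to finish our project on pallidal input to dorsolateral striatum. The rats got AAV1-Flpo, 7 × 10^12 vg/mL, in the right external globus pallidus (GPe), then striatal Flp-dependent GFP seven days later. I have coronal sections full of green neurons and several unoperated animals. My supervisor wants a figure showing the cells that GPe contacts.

My first worry is retrograde AAV1, since striatum projects so heavily to GPe. Yet size alone misleads, and this recipe seems to reach chiefly postsynaptic cells. Other groups' findings differ, so I need my own evidence.

I'll use the spare rats for GPe axon labeling and, separately, 5% FluoroGold in GPe. After mu-opioid receptor staining, I'll calculate matrix/(matrix + striosome) per rat from equal, adjacent areas within the reporter's reach. FluoroGold should split evenly, whereas boutons favor matrix about fivefold. Green cells following the boutons would support transsynaptic spread, while an even split would suggest retrograde labeling.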